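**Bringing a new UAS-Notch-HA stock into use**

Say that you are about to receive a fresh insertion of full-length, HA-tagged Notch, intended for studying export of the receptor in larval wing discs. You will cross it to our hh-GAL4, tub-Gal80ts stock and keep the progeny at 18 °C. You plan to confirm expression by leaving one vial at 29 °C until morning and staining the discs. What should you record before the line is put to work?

1. Add a vial warmed for only two hours and one left unshifted. An overnight stain confirms expression but misses the stage when Notch is detectable in single, separated cells, ready to be followed without clones.
2. Stain all three with rat anti-HA 3F10 at 1:500 and anti-Calnexin99 at 1:100. The early puncta are in the endoplasmic reticulum (ER), and the marker keeps you from calling them endosomes.
3. Take stacks through the whole cell, because those puncta surround the nucleus, below the apical surface.
4. Inspect the unshifted discs first. Resolve any leak, since protein made beforehand would spoil the timing. If all three groups are negative, recheck the genotype and antibody.
5. Inspect the two-hour discs. Try a longer shift if they are blank while overnight discs stain, or a briefer one if positive cells merge.
6. Record the pulse that gives scattered cells with ER puncta, as this defines time zero. For export experiments, apply that pulse, move the larvae back to 18 °C, and fix after 0, 1, 2 and 4 hours.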